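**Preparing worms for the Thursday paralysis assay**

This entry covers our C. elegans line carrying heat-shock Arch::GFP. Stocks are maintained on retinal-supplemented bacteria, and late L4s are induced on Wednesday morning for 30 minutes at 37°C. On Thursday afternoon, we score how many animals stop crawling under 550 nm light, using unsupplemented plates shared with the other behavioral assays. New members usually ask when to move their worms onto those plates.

1. Recover induced worms on bacteria containing 500 µM retinal. Arch takes about 12 hours to work fully, while free retinal apparently runs short within about 6, so feeding only beforehand produces essentially no paralysis.
2. Transfer them 24 hours after induction. By then Arch is loaded and should function for another day.
3. If worms were moved early, refeed retinal for 3 hours on Thursday before scoring. Existing Arch can still load.
4. Compare with continuously fed and never-fed controls, because these timings are approximate and fluorescence does not reveal loading.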